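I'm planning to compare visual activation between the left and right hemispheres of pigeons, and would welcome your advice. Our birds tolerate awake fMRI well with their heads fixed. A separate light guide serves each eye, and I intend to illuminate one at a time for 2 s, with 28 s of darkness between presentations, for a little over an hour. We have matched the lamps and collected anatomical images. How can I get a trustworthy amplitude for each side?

Ordinarily one would let the birds simply watch, but well-adapted pigeons shut their eyes and nod off. Your hemispheric difference could then reflect which presentations they were awake for, and dropping the others may leave a thin sample.

1. Get approval for overnight water removal, with unrestricted drinking after the scan.
2. Center a receptacle at the beak tip, with pumps to fill and empty it, and make sure each bird uses it. Keep the skull rigid and the lower jaw free, and motion will be negligible.
3. Shuffle left and right trials. During every light, supply about 0.2 ml for 1 s, asking nothing of the bird.
4. Track the jaw with a piezoelectric sensor, subtracting a reference sensor. Check that drinking is similar for both eyes, and suspect sleep or fullness when it ceases.
5. Define each entopallium from the opening run and compare amplitudes in later runs, since reward engages much of the brain elsewhere.

The case for water comes from hands-on experience, so confirm alertness by camera. Before calling an asymmetry purely visual, add occasional trials of light alone and water alone.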